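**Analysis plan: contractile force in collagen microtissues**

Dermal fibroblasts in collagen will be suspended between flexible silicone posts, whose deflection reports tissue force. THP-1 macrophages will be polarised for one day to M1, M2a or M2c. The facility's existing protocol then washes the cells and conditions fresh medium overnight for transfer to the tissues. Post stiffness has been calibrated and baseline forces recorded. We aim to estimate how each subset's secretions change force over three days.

Base the primary comparison on recombinant mixtures that copy each subset's first 24 hours of secretion. The facility's wash can discard the brief M1 output of TNF-α, IL-1β and IL-18, and even a sensitive force sensor cannot register cytokines that never reach the tissue. Transferring the first day's medium directly would confound secretion with LPS/IFN-γ.

Cytokines will be quantified before and after the wash in at least three independent batches. Unless the subset profiles survive washing, mixtures will be made at the mean pre-wash concentrations, without polarising agents. Each subset will have four arms: mixture, agents, mixture with agents, and original first-day medium. Agents will be preincubated without cells for 24 hours. All arms, including a plain-medium control, will share one serum level.

The first contrast will ask whether mixture with agents gives about the same force as the original medium. Disagreement will prompt a review of composition and active doses. Agreement will allow us to compare the mixtures alone. This check is essential because the approach has only limited support, drawn from gel-area measurements.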